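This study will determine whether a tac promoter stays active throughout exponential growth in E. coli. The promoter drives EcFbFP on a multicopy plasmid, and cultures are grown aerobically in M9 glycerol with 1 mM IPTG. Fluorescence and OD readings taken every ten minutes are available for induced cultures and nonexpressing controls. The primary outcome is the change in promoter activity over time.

Before interpreting any trend, we will run a YFP benchmark with identical promoter, vector, host, medium, and induction. Under these conditions, EcFbFP fluorescence/OD can decline despite constant promoter activity, partly through degradation and possibly through flavin shortage. We will also test iLOV as the preferred replacement.

For each reporter, we will subtract the control's fluorescence/OD and fit the logarithm of the remainder against time during exponential growth. A decline will be assigned to the promoter only if YFP shares it. Otherwise, we will drop EcFbFP and adopt iLOV, provided it tracks YFP.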